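The parts of a biological sample have different temperature limits, so ordinary handling can knock out one and spare the rest. Today I read about two examples.

Mosquito researchers often heat plasma to 56 °C for artificial blood meals. The insects still feed, but some blood components are disabled, and the rise in transcripts from their resident bacterium Wolbachia can disappear. A real response goes unseen.

Enzymologists chill extracts to protect them. Yet crude catechol dioxygenase can lose roughly half its activity in a refrigerated day, and all of it on freezing, for reasons unknown. A functional gene may then be written off.

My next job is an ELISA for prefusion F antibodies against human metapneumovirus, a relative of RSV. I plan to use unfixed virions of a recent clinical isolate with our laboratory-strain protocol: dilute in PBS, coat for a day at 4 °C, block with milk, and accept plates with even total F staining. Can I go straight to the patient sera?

I would be trusting a habitual hold on the strength of a test for quantity, which can stay normal while a fragile state disappears. My virions sit where the extract sat, and even staining proves as little as well-fed mosquitoes do. Patients could appear to lack antibodies that they have.

For metapneumovirus I can only suspect this. But many RSV clinical isolates are less stable at 4 °C than at 20 °C, and in a sensitive one a day of cold leaves total F intact while much of the prefusion signal goes. Laboratory-strain protocols may not transfer.

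I'll first compare both temperatures at zero, 12 and 24 hours, measuring prefusion and total F in triplicate. Unless that clears refrigeration, I'll coat for one to two hours at 20 °C and assay straight away.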